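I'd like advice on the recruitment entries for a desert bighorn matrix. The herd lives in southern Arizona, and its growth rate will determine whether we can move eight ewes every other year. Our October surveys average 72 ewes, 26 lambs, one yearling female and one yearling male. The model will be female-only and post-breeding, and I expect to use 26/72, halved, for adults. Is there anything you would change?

I would change the denominator and, more importantly, the yearling entry. If survival were 0.6, your 26 lambs would leave roughly eight yearlings of each sex. Recording just one is typical of desert bighorn surveys, and my best guess is that most of the others are among your 72 ewes. Multiplying 26/72 by true adults would then produce too few lambs.

Check that comparison year by year, allowing for coverage. Then pool: R = 26/(72 + 2), or about 0.35. Adults get R and yearling females get 2R, because they also represent the males in that total. After halving, the values are about 0.18 and 0.35.

With 58 adults and eight yearlings per sex, R × (58 + 2 × 8) restores all 26 lambs. That requires balanced yearling sexes and a model with the survey's yearling share. Reduce the multiplier if photographs show young males being scored as rams.

We don't yet know that this gives truer growth rates, so track the projection against coming abundance estimates. If the yearly gaps persist, evaluate the eight-ewe removal using 0.18 and 0.35.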